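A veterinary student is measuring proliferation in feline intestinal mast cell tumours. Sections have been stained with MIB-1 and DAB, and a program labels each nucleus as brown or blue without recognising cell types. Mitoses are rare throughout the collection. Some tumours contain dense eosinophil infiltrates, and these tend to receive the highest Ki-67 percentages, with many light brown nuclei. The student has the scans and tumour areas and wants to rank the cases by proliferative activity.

**Question 1. Eosinophils do not divide. Why might they still move a tumour up the ranking?**

Granulocytes often stain weakly and nonspecifically, and the program accepts any brown nucleus. Reactive stroma may label as well. The percentage rises whenever these other cells score positive more often than tumour cells, which happens easily in a slowly proliferating tumour. Switching to all positives per mm² retains every false positive.

**Question 2. How should the student rescore the slides?**

She should count strongly stained nuclei per mm² of tumour.

First, she outlines each tumour without ulcers, normal glands, large vessels or lymphoid aggregates. She grades inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).

Next, she measures mean DAB at each nuclear centre. On a scale where 0 is darkest and 255 lightest, she starts with strong below 70, moderate 70–120, weak 120–170 and negative above 170.

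The crucial step is to adjust those limits on her own inflamed sections until recognisable eosinophils fall outside the strong class and clearly labelled tumour nuclei stay inside. She compares staining runs and scanners before fixing them.

Finally, she divides the strong count by tumour area. She also saves percent positive and every class count, because some cycling tumour cells are pale.

**Question 3. How far can she trust the new ranking?**

It is provisional. The starting limits come from dogs, and dark staining is not proven to be tumour-specific. Confirmation needs double labelling, such as KIT with Ki-67 in tumours that express KIT. She should inspect overlays in eosinophil-rich fields, compare with manual counts, flag markedly inflamed cases as unreliable and repeat the analysis without them. If the eosinophils prove unstained, they dilute the percentage and the strong count offers less. Manual hotspot cutoffs do not apply to these scores.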